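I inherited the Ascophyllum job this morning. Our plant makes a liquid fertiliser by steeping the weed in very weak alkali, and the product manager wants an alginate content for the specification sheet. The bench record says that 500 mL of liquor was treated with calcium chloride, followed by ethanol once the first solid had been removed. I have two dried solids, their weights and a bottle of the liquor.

My first impulse is to double the calcium solid's weight and write grams per litre. But what shows that it is alginate? Our gentle steep probably frees fucoidan much more readily, and calcium is not selective. I could find more fucose than mannuronic acid in that vial, leaving the specification severalfold too high, maybe tenfold. I have little evidence for the size in Ascophyllum, so guessing a discount won't do.

I also can't ignore the ethanol solid, since alginate may have passed through the calcium step.

I'll wash, redry and reweigh both, then send portions for ash, acid hydrolysis and anion-exchange chromatography. I need mannuronic acid, guluronic acid, fucose and glucose. A reference alginate must go through too, because hydrolysis destroys some uronic acid.

For each vial, I'll correct the two uronic acid fractions for recovery, add them, and multiply by 0.907 and the dry weight. Summing the vials and dividing by 0.5 L gives precipitable alginate per litre. The sugars will decide what I call each solid. Meanwhile, I'll tell the manager that alginate content is undetermined.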